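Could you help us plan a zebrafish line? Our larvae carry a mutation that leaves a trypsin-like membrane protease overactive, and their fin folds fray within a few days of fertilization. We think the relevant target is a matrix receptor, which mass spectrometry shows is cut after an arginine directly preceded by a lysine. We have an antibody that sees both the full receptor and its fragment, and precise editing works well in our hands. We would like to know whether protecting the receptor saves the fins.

Most people would begin by turning both basic residues into alanines, to stop the enzyme from moving over by one position. That precaution may buy very little, and it can disable the receptor. Fins that fray for lack of a working receptor would then persuade you that cleavage was irrelevant. I would proceed this way.

1. Edit the P1 arginine alone, the one just before the cut. Choose glutamine, which is uncharged and of comparable size.

2. Drop any candidate that fails in cultured cells. Passing is only permission to continue, because correct levels, surface delivery and dimer formation can all coexist with severe loss of function.

3. Blot larval tissue, since cultured cells can understate leftover cutting. On one membrane, find r, the fragment signal divided by the intact signal, for healthy fish, disease mutants and disease mutants carrying the edit. Calculate suppression as (r_disease − r_knockin) / (r_disease − r_healthy). Touch the lysine only if considerable cleavage survives. If several sites prove to be used, expect further edits.

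4. Spend most of your effort on raising homozygotes without the disease mutation alongside wild-type, receptor-null and protease-null fish. Record survival, examine sections and quantify dye entry through the skin. If your line looks like the receptor null, it cannot answer your question. If it looks like the protease null, the receptor probably needs some ordinary processing.

5. Assess rescue at a stage when disease mutants are already fraying and fish with only the edit still look normal.

6. Should the fins still fray, remove the protease from the edited disease line. Improvement without any additional reduction in receptor cleavage points to something else the enzyme does. Check total receptor as well, since it may disappear without being cut.

This advice comes from a single mouse protein, and it is unclear whether the second change or the choice of alanine does the harm. Steps 3 and 4 will show how well it holds in your fish.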